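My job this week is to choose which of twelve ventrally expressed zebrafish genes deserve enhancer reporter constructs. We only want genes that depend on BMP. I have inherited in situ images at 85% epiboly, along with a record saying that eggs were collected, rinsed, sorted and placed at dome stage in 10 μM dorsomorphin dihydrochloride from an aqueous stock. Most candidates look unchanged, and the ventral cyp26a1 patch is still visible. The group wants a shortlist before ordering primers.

Before I cross off any gene, I need evidence that BMP was inhibited. Ventral cyp26a1 should have disappeared, and the record never mentions removing chorions. Leaving them on is reported to greatly weaken this particular treatment, so I could be discarding real targets. That report is unquantified and comes from one group, which makes it a suspicion for me to check.

I will ask how the eggs were handled and hold the primer order. For the repeat, I will dechorionate at three hours in 0.5 mg/mL pronase, stopping at the first collapsed chorions, and give three E3 washes. The embryos will stay submerged over agarose and receive 10 μM drug or water at dome. Intact siblings given the same two treatments will test my explanation. Increasing the dose now could fill my shortlist with off-target responses.

I will rank candidates only once treated embryos lose ventral cyp26a1 and extend aldh1a2 ventrally. Even then, dorsalization should be moderate, so a reproducibly shrunken domain earns a place, and an unchanged one does not prove independence from BMP.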